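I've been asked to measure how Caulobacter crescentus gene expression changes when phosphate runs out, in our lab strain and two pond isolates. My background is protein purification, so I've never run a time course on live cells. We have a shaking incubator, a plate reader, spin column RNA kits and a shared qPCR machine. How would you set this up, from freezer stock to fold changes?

I would shift exponential cells into phosphate-free medium, which gives a clear time zero. Pilot it with the lab strain first.

- Streak on PYE at 30 °C for two to three days. Use three colonies per strain as biological replicates.
- Grow in a defined medium such as HIGG with 1 mM phosphate, checking that both isolates grow. Avoid M2G, which is phosphate buffered.
- At OD600 0.3, wash twice in warm phosphate-free medium and split into flasks with and without phosphate.
- Sample 2 ml at 0, 30, 60 and 180 minutes. Mix with RNA stabiliser, pellet and freeze at minus 80 °C. Keep following OD, since stored polyphosphate sustains growth for a while.
- Extract with lysozyme and your columns, treat with DNase, and reverse transcribe 500 ng with random hexamers.
- Run qPCR for your targets, pstS as a positive control, and two references such as rho and rpoD, confirming their stability. Include no-RT controls and check for 90 to 110% primer efficiency in each strain, because isolates may have mismatches.

Subtract mean reference Ct from target Ct, then subtract the same value for the matched phosphate-fed control. Fold change is 2 to the power of minus that result.

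If an isolate pellets poorly, wash it on a filter. Use acid-rinsed glassware or fresh plastic, as detergent can carry phosphate.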